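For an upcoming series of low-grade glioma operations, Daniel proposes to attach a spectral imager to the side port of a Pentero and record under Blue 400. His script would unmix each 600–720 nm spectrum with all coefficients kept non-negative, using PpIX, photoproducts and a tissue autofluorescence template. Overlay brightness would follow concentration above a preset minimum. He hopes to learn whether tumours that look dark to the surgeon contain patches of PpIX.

Two changes are needed before this script goes looking for such faint signals.

The first concerns the autofluorescence template, which can only supply a falling background when its weight is non-negative. Backgrounds on this instrument sometimes rise instead, likely from lamp light getting past the filters. The mismatch would probably depress the weak amplitudes Daniel cares about and widen their errors. He should replace the template with b₀ + b₁(λ − 660)/60 and exempt b₁ from the non-negativity rule.

The second concerns the preset minimum. In phantoms, a tenfold increase in blood from 1% makes the detection limit about thirty times worse, so a value suited to rinsed cortex will be wrong in an oozing cavity. He should estimate each pixel's covariance as s²(AᵀA)⁻¹, from its residual variance and the design matrix, and derive the 99.99% half-width h for the PpIX coefficient a. Opacity should be 1 − h/a when a is greater than h, and otherwise zero.

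With those edits he can proceed, reporting visible patches as detected PpIX and clear areas as unresolved.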